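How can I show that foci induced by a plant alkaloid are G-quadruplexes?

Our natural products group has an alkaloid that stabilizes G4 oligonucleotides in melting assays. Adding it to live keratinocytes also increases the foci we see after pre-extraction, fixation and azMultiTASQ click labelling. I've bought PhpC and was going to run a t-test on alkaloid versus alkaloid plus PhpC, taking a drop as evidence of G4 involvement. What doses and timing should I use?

Change the comparison first, because you might see no drop even if PhpC works. In cells prepared your way, PhpC alone can produce more foci, on the order of 1.5 times as many in nuclei and four or five times as many in cytoplasm. Nobody knows why. Your t-test would mix that increase with any loss of alkaloid-induced foci. What you need to know is whether the alkaloid adds less once PhpC is present.

Set up vehicle (V), alkaloid (L), PhpC (P) and PhpC followed by alkaloid (PL), and repeat the full set on independent days.

Titrate the alkaloid to the lowest subtoxic concentration that gives a dependable increase. As a weak binder, PhpC has its best chance when it arrives first and faces little ligand. Use it at 20 µM, add the alkaloid an hour later, and continue for four hours. Pyridostatin, starting at 2 µM, makes a useful reference.

After pre-extraction and fixation, incubate with 20 µM probe for an hour and attach the dye by click chemistry. Score nuclear and cytoplasmic foci separately, leaving out nucleoli and using the same thresholds across each day's samples. Trace cells manually if control cytoplasm is too faint to segment.

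Turn each day's means into R = (PL/P)/(L/V), and run your t-test on the log R values against zero. You have evidence of suppression if L/V is well above one and R is below one. Make sure PL − P is also smaller than L − V, since raising the baseline reduces fold changes anyway, and check that packed foci aren't saturating the counter. Show P/V too.

Finally, repeat all four treatments with γH2AX staining, where PhpC alone should have little effect. The pyridostatin reference may need around 10 µM there. This confirmation matters because the imaging evidence behind the approach is sparse and noisy. If you switch to BG4, N-TASQ or QUMA-1, remeasure the baseline, as PhpC can lower those signals.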